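When two things seem to bind, how do we know that the apparatus isn't responsible? The growth factor FGF1 can stick directly to beads meant merely to carry its receptor. Nobody knows why, but it can make a faulty receptor look sound.

Under the electron microscope, protein filaments called microtubules can seem attached to cell fragments when they are simply stuck to the supporting film. Coating the film with serum at the working temperature reduces this. Both supports can imitate a real partner, perhaps by supplying many weak contacts.

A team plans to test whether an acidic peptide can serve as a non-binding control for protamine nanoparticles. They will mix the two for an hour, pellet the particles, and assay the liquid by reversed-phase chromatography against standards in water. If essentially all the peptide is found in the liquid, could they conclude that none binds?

Their instrument is another expanse of solid presumed to keep nothing, though here any sticking would subtract signal. Standards lacking protamine can lose more peptide than samples containing leftovers of it, probably to internal surfaces. Against those weakened standards the liquid looks too rich, and modest binding could vanish from the calculation.

So the conclusion must wait. An acidic peptide can remain in the system until the next injection, even with a stronger solvent gradient, especially when protamine is scarce. The remedy goes into the vials: add 75 µg/mL protamine to every standard and every separated liquid, making sure that they stay clear. Follow the highest standard with protamine alone, and raise the dose if a peptide peak still appears.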